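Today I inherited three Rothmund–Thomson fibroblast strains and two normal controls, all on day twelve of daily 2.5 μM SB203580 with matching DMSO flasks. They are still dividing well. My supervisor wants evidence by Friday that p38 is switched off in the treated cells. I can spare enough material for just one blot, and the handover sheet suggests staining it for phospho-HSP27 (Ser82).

That suggestion could waste my only membrane. In this syndrome, phospho-HSP27 may not budge even when p38 is blocked, and a convincing drop in my controls would make the patient strains look drug-resistant. Support for this is slim, but I can sidestep the ambiguity by examining p38's own substrate.

I'll use total MK2 antibody on all five pairs, running the gel until the doublet around 45–50 kDa separates. If DMSO gives both bands and SB203580 leaves just the bottom one, activated MK2 is gone and I can report inhibition.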